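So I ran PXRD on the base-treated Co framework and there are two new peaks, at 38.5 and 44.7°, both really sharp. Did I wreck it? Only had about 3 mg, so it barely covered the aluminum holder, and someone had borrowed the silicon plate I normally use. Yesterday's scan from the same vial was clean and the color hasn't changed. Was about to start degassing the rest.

No, those are almost certainly from the holder. With Cu Kα radiation, aluminum gives its (111) and (200) reflections at 38.5 and 44.7°, and 3 mg of powder leaves plenty of metal exposed to the beam. Their sharpness fits too, since cobalt hydroxide or oxide formed by decomposition would usually give broader peaks, with others elsewhere in the pattern.

As long as the low-angle framework peaks match yesterday's in position and width, go ahead and degas the rest as planned. They may look weaker with so little powder, and a small, uniform shift just reflects the different sample height.

If you want confirmation for your notebook, scan the empty holder from 35 to 47°, which takes about five minutes. Until the silicon plate comes back, you can mount small samples on a glass coverslip set level with the holder's reference surface, at the cost of a broad background hump.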